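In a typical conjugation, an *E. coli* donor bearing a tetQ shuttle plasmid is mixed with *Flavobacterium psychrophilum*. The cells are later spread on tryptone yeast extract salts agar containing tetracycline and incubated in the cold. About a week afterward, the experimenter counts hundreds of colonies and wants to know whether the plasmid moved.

Most people would take the count as their answer. Yet it is a sum, C = T + B, of transconjugants and recipients that escape selection. With tetracycline, B can reach hundreds by days 6–7, so T could be zero. An otherwise identical mating with a plasmid-free donor measures B. To make C approximate T, remove the background: replace tetQ with the gentamicin marker aac(6′)-aph(2″) and select at 10 µg/mL. Expect genuine colonies in 3–4 days and an empty control. Strains may differ, so retain that control and verify plasmid carriage by extraction.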